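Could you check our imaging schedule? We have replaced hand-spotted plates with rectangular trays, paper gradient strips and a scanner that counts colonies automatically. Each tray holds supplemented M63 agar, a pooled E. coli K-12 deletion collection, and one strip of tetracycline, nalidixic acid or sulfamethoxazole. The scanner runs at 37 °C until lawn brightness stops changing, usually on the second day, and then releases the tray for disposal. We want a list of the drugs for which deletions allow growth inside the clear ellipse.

A count taken when the lawn plateaus could wrongly list sulfamethoxazole as having no resistant deletions. Lawn brightness tracks cells that meet little drug. Mutants within the ellipse may still be partly inhibited, and under sulfonamides they can need about a week to become visible, although two days generally serves for other classes.

Change the stopping rule first. Keep sulfamethoxazole trays for seven days, protected from drying, and have the software label an earlier zero "inconclusive".

Run parent-only trays with identical strips for equally long, since spontaneous mutants and fading inhibition also produce late colonies. Scan daily and subtract the parent count inside the ellipse from the library count. The week is a working figure from spotted plates, so check that this difference has levelled off in your format, and continue if it is still climbing.

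Then sequence up to about 48 colonies per tray, keep genes found in at least two separate colonies, and retest them with the same long incubation. Report an ellipse that stays empty as no resistance detected under these conditions.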